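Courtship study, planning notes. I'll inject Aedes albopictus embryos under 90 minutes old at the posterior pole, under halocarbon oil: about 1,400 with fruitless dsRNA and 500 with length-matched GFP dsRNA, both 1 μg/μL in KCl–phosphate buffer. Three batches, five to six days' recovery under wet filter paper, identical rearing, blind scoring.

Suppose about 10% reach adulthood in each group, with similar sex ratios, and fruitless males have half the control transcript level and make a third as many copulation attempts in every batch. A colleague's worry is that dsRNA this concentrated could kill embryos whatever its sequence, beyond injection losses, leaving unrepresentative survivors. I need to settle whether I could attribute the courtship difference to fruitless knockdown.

I start with 1,400 and 500 embryos and end with about 140 and 50 adults, so roughly 70 and 25 males. Nine in ten are lost to some mixture of puncture, oil, failed hatching, rearing and possibly the RNA itself. Could that filter create the courtship difference?

Sequence-independent toxicity would act on both groups, since they receive the same concentration, length and buffer. Survivors might be unusually hardy or have received smaller doses, but that applies to the GFP males too. To produce a threefold gap, selection would have to differ strongly between groups, and matching survival and sex ratios give no hint of that. A buffer-only group would show how much death the RNA causes, but I don't need it for this comparison.

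Next I follow the dsRNA, which is degraded and diluted as the animal grows. Fading would matter if I saw no effect or had no expression data, but here the males have half the control transcript level, with reduced courtship in every batch. Some is also diced into small RNAs that could silence another gene, which GFP cannot control for. That would require a sequence match to something that also affects courtship, which is much less likely than an effect of the known courtship gene I have demonstrably reduced. I can screen the sequence and confirm with a non-overlapping fragment.

So yes, I could reasonably attribute the difference to fruitless knockdown. I would report that, among males surviving injection, roughly 50% knockdown reduced copulation attempts by about two thirds relative to matched GFP controls.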